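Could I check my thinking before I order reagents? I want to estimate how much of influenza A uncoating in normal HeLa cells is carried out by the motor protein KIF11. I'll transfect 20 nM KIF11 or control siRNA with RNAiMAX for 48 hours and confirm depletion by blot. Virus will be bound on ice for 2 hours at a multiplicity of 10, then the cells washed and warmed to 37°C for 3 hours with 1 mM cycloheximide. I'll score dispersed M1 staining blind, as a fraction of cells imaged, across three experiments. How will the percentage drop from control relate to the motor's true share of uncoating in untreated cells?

I'll start with the cells that receive the virus. KIF11 separates the spindle poles, so depleting it arrests HeLa cells in mitosis with monopolar spindles. They divide roughly daily, so over 48 hours most well-depleted cells will arrest, and many will die.

At binding and washing, I lose the loosely attached, rounded cells, enriching for those that escaped knockdown. The blot may therefore describe a different population from the one imaged. On warming, virus on the remaining arrested cells meets reduced endocytosis and reorganised microtubules, so it may stay at the surface or in endosomes. M1 then fails to disperse even if KIF11 has no role in uncoating. Rounding also makes dispersal harder to score. This disruption could account for the entire drop, and cycloheximide doesn't undo it.

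I therefore wouldn't expect the percentage to measure KIF11's share. It will probably overstate it, although selection for escapers could pull it the other way. I'd instead add monastrol or S-trityl-L-cysteine shortly before warming, confirm activity by monopolar spindles in dividing cells, and score only interphase cells, checking virus uptake alongside. Including earlier time points would reveal slowing hidden at three hours. That measures dependence on motor activity, which still needn't be an additive share.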